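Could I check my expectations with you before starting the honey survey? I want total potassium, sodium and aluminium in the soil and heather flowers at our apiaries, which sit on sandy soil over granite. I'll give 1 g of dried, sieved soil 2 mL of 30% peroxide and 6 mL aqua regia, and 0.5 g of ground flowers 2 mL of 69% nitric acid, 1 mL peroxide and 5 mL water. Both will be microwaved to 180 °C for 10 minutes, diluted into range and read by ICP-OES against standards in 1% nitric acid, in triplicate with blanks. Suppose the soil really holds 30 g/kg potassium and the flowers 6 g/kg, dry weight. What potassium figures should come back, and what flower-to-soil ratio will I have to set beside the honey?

The true flower-to-soil ratio would be 6 divided by 30, or 0.20. The measured ratio will match only if both digests recover the same fraction of their potassium, which depends on how each material holds it.

Potassium in flowers is mostly present as soluble ions, and dilute nitric acid with peroxide at 180 °C should release nearly all of it. In sandy soil over granite, most is locked in potassium feldspar and mica. Aqua regia releases exchangeable potassium and attacks biotite and some clays, but leaves feldspar and much of the muscovite intact. The loss is therefore large and affects only the denominator. Triplicates can agree closely and blanks can be clean while most of the potassium remains in the undissolved grit.

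The digests also differ from the 1% nitric acid standards in acidity and dissolved salts, which can alter nebulisation and potassium emission. After dilution, this would typically cause errors of roughly a few percent to 20%. Matrix matching or an ionisation buffer can control it, and it is small beside the extraction shortfall.

The flowers should return close to 6 g/kg, but the soil will probably give only about 1 to 5 g/kg, a rough estimate that depends on mineralogy. The apparent ratio would then be about 1 to 6 instead of 0.20, wrongly suggesting that the flowers are richer in potassium than the whole soil. Soil sodium and aluminium will also read low because feldspars hold much of both. For true totals, use an HF-containing digest in a suitably equipped laboratory, lithium borate fusion or XRF, checked against a soil reference material certified for total content. If the present method is retained, report both the soil figure and the ratio as based on aqua regia-extractable potassium.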